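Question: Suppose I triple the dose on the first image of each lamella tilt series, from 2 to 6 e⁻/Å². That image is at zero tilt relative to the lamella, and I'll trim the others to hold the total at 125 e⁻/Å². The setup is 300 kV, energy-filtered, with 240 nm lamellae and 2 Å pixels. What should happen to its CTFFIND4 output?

Best answer: Cumulative damage over the series needn't concern you, since the total is fixed. Consider instead that you are fitting one curve to a stack of layers, each with a slightly different curve of its own. Reducing noise makes you surer of whatever the layers agree on, but it can't recover the parts where they cancel.

Across 240 nm of defocus, the inner Thon rings agree and the outer ones probably wash out. So the output will look more convincing without extending any further.

Expect a higher confidence score and about the same maximum fitted resolution, as is usual from roughly 1 to 9 e⁻/Å². That resolution correlates with local thickness, so if you want it finer, try milling thinner. Plot your zero-tilt fit resolutions against thicknesses measured in the tomograms, and pick a target from the trend, using 180 nm as a rough ceiling meanwhile. Then judge the new lamellae by their measured thickness and their fitted resolution in ångströms.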